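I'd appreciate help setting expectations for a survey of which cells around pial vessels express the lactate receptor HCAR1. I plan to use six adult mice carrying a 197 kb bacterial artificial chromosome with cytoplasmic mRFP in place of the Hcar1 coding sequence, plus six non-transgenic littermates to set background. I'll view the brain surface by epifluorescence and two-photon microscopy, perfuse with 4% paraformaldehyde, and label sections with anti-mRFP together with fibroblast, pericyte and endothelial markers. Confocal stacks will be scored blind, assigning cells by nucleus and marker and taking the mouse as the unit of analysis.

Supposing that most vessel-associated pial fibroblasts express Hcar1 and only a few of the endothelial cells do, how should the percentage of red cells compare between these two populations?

I picture a pial fibroblast that has been transcribing Hcar1 for weeks. The same regulatory factors act on the transgene, so its cytoplasm steadily fills with mRFP. Then come anaesthesia, imaging and perfusion, perhaps with a surge of lactate or brief hypoxia. Would that change its colour? I doubt it, because making or clearing much reporter takes many hours, and fixation holds the protein in place.

Could its endothelial neighbour turn red without expressing the native gene? Integration effects or missing enhancers can do that, and non-transgenic littermates wouldn't reveal it. But 197 kb supplies extensive native regulatory sequence, and erasing this contrast would take widespread endothelial misexpression or fibroblast silencing. I have no reason to expect either, although Hcar1 in situ hybridization would confirm fidelity.

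That endothelial cell also lies very close to red fibroblast processes, so it could borrow signal. Assigning cells by nucleus and marker in confocal stacks should limit this to occasional errors.

I therefore expect a much higher percentage of red cells among fibroblasts, probably a majority, against a small minority of endothelial cells, consistently across mice. The red signal will report promoter activity, without showing where the receptor protein sits.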